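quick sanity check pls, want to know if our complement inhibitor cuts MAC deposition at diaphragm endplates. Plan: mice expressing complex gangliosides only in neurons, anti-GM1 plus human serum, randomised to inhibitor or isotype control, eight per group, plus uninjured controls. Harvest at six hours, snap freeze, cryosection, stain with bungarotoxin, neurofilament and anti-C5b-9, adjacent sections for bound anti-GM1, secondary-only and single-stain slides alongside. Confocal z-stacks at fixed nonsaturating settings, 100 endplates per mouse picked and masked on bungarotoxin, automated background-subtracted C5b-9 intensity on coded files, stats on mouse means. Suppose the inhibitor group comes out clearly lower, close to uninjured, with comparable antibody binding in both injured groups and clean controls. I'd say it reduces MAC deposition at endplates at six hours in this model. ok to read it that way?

I'll start with whether anything besides reduced deposition could dim the C5b-9 signal. The inhibitor might interfere with anti-GM1 binding, or that group might have received less antibody at the diaphragm. Comparable binding on adjacent sections argues against both. Human serum brings other active proteins along with complement, but both injured groups receive it, and the isotype control accounts for simply adding immunoglobulin.

Next I wonder whether the labels influence which endplates get measured. Complement injury can strip neurofilament from terminals, so selecting on that channel would discard the worst affected junctions. You select on bungarotoxin, which marks postsynaptic receptors that should survive an attack directed at neuronal gangliosides. The mask is on the muscle side, but the terminal lies across a cleft far narrower than confocal resolution, so it should capture the relevant signal. Any shedding of damaged membrane would mostly lower the isotype group's signal and shrink your difference.

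Could the inhibitor hide the epitope from the staining antibody? That would require it to stay attached to assembled MAC at or near the detection site. An inhibitor that blocks activation or assembly prevents that complex from forming, and nothing you describe suggests such competition. The secondary might recognise injected antibodies, or bungarotoxin might bleed into the C5b-9 channel, but your secondary-only and single-stain slides address those possibilities. Freezing and sectioning disrupt membranes, which would matter for a permeability assay, but deposited MAC is stable and all groups are handled alike. Fixed, nonsaturating settings keep the intensities comparable.

None of these risks looks large enough to explain the result, so I would go ahead as planned and read it as you propose. I am fairly confident that it would show reduced MAC deposition at diaphragm endplates at six hours in this model. Your wording already stops short of claiming preserved nerve function or lasting protection.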